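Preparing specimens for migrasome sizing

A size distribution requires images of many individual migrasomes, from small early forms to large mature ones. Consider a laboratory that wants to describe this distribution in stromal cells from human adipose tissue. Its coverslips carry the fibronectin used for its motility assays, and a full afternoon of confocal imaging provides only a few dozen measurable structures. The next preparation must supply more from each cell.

Coat a set of coverslips with poly-L-lysine at 5 µg/cm², keeping a matched fibronectin set. A good motility substrate need not supply the most migrasomes, because stromal cells can also produce them when their margins withdraw without any travel. For marrow stromal cells, poly-L-lysine appears more productive than fibronectin, collagen IV or laminins, probably through firmer anchorage. That order is not established for adipose cells. Fix both sets at 24 hours, search each cell's entire outline, and adopt the coating with the consistently higher median count. Report sizes separately for each surface.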